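Seeing a protein overlap the membrane pits called caveolae more often than chance allows, you might declare it a component. Yet it may belong to the clathrin-coated pits next door, which the microscope blurs into them. Label clathrin as well, and you can test whether the overlap persists elsewhere. In general, an unresolved neighbour lends its contents to whatever you are studying.

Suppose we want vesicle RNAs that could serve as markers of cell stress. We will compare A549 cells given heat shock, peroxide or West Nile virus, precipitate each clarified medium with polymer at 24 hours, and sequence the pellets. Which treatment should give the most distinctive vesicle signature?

Polymer is our blurry microscope, and the virion is the pit next door. Infection may well look most distinctive, because only that pellet also contains virions, bringing viral genomes and perhaps host RNAs. We could nominate a vesicle marker that was never in a vesicle.

We cannot add a colour to extracted RNA, but we can exploit a particular fact: these virions are more heat-sensitive than vesicles. Give every clarified medium 1 U/mL RNase A, without detergent, and then an hour at 56°C. Heating without the enzyme leaves traces of viral RNA even though infectivity disappears. Spin at 3,000 × g for 15 minutes and precipitate the supernatant. Before ranking markers, verify that viral RT-PCR is negative and RNA-containing vesicles survive.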